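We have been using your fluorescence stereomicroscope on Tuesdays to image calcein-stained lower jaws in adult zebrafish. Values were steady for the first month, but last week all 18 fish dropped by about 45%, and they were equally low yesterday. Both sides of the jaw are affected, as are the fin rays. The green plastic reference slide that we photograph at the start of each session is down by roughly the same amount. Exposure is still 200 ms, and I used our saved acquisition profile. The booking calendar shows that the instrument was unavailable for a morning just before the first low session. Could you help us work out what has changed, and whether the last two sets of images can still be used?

This is almost certainly a change in the microscope, and your images are probably usable. The plastic slide dropped by the same amount as the fish, which rules out staining or biology as the main cause. My best guess is that the lamp or light guide was replaced or disturbed that morning, so we should start with the service record.

The saved profile may not control manual components. Before adjusting anything, take a slide image and a dark frame in the current state so that we can calibrate your two low sessions. We can then check lamp alignment, light guide seating and intensity setting, followed by any neutral density filter, the iris, the GFP filter set and the camera beam splitter. Changing one at a time with your slide in view should reveal the cause. Please also compare old and new metadata for gain, binning, bit depth and zoom, in case a software update altered the profile.

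Your existing slide images offer a useful clue. A shifted bright spot or darker edges suggests alignment or the light guide, whereas uniform dimming suggests a setting, filter or weaker source. If excitation power at the stage matches an earlier reading, the loss is on the detection side.

To rescue the data, subtract the camera's dark offset from the slide readings and local background from the jaw readings. Multiply each jaw value by the first month's average slide value divided by that session's slide value, which should give a factor of about 1.8. Apply this to every session, and check that the corrected fin ray values return to their earlier range. If the illumination pattern changed, use each day's slide image for flat-field correction too.

Keep the raw files and report the correction. If the filter set was swapped, plastic and calcein may respond differently, so comparisons within each session will be safer. Keep using 200 ms, and send us slide images from before and after the drop.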